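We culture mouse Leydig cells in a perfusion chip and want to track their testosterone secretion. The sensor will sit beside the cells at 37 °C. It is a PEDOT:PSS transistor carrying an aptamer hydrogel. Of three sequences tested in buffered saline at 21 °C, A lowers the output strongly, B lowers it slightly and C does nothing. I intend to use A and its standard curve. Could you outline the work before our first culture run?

Your priority is to repeat both the selection and the calibration in culture medium at 37 °C.

Testosterone brings no charge of its own. Output drops when binding draws the DNA layer inward and climbs when binding stretches it. Since the free aptamer's conformation depends on temperature, A could become silent in the chip, or make secretion look like a decline. C could prove the best. Taking a warm baseline would leave these problems untouched.

**Map the responses.** Test A, B and C in cell-free, testosterone-free medium at 18, 21, 25, 30, 35 and 37 °C, adding 39 °C to bracket your setpoint. Once each baseline is steady, step testosterone upward at intervals of about 15 minutes. Do this in triplicate, include a strand that cannot bind, and judge amplitude differences within a single device.

**Fit with signs intact.** For each temperature, use S = Smax·c/(K + c). Here S is the output change, c is concentration and Smax is the positive or negative limit. K is an apparent dissociation constant and may be larger than in solution.

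**Select the sequence.** Look for a repeatable, dose-dependent response, upward or downward, with no silent zone near 37 °C. Set a sequence aside only if it is unresponsive wherever you could run the sensor.

**Verify the mechanism.** Nonfaradaic impedance spectroscopy should show gel capacitance increasing where output decreases, and the reverse. For a quiet sequence, titration calorimetry at several temperatures will show whether it binds. A nearly flat plot of binding enthalpy against temperature points to little refolding.

**Measure secretion.** Hold the chip at 37 °C and convert readings below saturation with c = K·S/(Smax − S), using that device's warm-medium parameters.

Sign reversal rests on limited work with cortisol sensors in saline. Your sequences may behave differently in medium, so rely on your own map.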